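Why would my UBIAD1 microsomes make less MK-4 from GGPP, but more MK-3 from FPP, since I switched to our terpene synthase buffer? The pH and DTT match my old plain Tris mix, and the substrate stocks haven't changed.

The likeliest cause is magnesium. Terpene synthase buffers often contain 10 mM MgCl₂ or more. In UBIAD1 microsomes, added Mg²⁺ can boost the FPP reaction while suppressing the GGPP one. Why is uncertain, and some preparations benefit from magnesium even with GGPP, so check yours.

If the recipe includes detergent or BSA, that is my second suspect, since either can sequester GGPP more than FPP. Glycerol and salt are less likely.

One experiment with both donors should separate these:

- Add 0, 0.1, 0.5, 1, 3, 10 and 30 mM MgCl₂ to your old Tris mix, plus the new buffer's level if higher. MK-4 falling as MK-3 rises would confirm magnesium.
- Run the new buffer with and without magnesium. If MK-4 stays low without it, drop the other additives one at a time.

For the next real MK-4 assay, I'd use the old mix with no added MgCl₂ unless the titration shows a gain, as microsomes carry a little already. Add GGPP last, after the microsomes, and never make its working dilution in magnesium buffer, where it can aggregate or stick to tubes. Compare donors both in a shared buffer and at their own optima, and report the magnesium, because it shifts the apparent donor preference.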